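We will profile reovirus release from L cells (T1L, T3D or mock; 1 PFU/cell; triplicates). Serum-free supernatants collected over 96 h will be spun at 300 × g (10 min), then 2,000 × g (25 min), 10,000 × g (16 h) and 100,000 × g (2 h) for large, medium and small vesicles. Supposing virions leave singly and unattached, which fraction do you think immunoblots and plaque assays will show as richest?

My first instinct is that a free virion about 85 nm across belongs in the 100,000 × g pellet, but I should check whether it could sediment earlier. Reovirus is dense, about 1.36 g/ml, with a sedimentation coefficient of roughly 700 S, so it moves much faster than a vesicle of similar size.

At 2,000 × g, I estimate about 0.5 cm per hour in a water-like medium, or only 1–2 mm in 25 minutes. That would collect a few percent from a column several centimetres deep, enough to give plaques but too little to make the large fraction richest.

At 10,000 × g, the speed is roughly 2.5 cm per hour, or about 1.5 cm per hour in the cold. A 30 minute spin would leave most virions suspended, but 16 hours allows roughly 25–40 cm of travel, several times the depth of an ordinary tube. Nearly all the free virus should therefore pellet here, leaving little for the final spin.

So I expect the 10,000 × g medium-vesicle fraction to be richest in both capsid protein and infectivity for T1L and T3D, with much less in the large and small fractions and none in mock. This would happen without any vesicle association, so it cannot show that virus leaves in medium vesicles. I would run purified virions spiked into mock supernatant through the same spins, and either shorten that step to about 30 minutes or separate its pellet on an iodixanol density gradient.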